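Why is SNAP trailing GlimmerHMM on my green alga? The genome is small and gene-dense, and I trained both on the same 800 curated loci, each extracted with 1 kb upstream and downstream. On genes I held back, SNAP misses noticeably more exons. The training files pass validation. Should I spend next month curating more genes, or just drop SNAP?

Try changing that 1 kb first. Identical input looks fair, but the programs respond differently to flanking DNA. SNAP can give up as much as ten or so exon points at 1,000 bases compared with 250, which can outweigh a great deal of curation. GlimmerHMM tends to tolerate longer flanks. This has not been established across many genomes, so measure it in your alga.

Keep one chromosome's curated genes for a final test and a separate batch for tuning. Extract your training loci at 250, 500 and 1,000 bases per side, correcting the coordinates and keeping every gene. Train both tools three times and predict on the chromosomes holding the tuning batch.

Within those genes, from start codon to stop, count exons matching at both ends. Divide by the reference total for sensitivity and the predicted total for specificity. Let each tool have its own winner, treating gaps of a point or two as possible noise. Confirm with resampled training sets, then run the final test once. If you later curate more, compare lengths again.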